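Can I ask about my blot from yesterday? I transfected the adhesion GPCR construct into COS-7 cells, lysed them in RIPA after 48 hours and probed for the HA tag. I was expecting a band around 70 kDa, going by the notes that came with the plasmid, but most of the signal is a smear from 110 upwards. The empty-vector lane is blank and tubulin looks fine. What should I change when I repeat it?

First I'd stop boiling the samples, if you did, and add a PNGase F digest. The blank control and normal tubulin suggest that the smear really is your receptor. There are three likely reasons for its size:

1. It has aggregated, as seven-transmembrane proteins often do when heated. Use sample buffer with 2% SDS and 50 to 100 mM DTT for 30 minutes at room temperature.

2. It is heavily glycosylated. Sugars can add tens of kilodaltons, and the notes may give only the polypeptide mass. PNGase F should lower and sharpen the band, although O-glycans will remain.

3. It hasn't cleaved itself. Many adhesion GPCRs split within the GAIN domain, so 70 kDa may describe just one fragment. Check where the HA sits and calculate both the tagged fragment and full-length masses. If the tag is N-terminal, glycosylation becomes my first suspect.

For the repeat, lyse on ice with protease inhibitors, spin at about 16,000 g for 15 minutes, and split the supernatant into boiled, unheated, PNGase F and mock-digested samples. Replace the kit's boiling step with denaturation at 37 °C, include the NP-40 so that SDS doesn't inhibit the enzyme, and digest for one to two hours. Run 10 to 20 µg of each on a gradient gel and transfer the whole thing, including the wells, where aggregates collect.

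Improvement without heating points to aggregation, a drop with PNGase F shows glycosylation, and a deglycosylated band at the full-length mass indicates uncleaved receptor. You may well see a combination. Any leftover lysate that was never boiled will let you try this today.

If the smear persists, transfect a quarter to half as much DNA and harvest at 24 hours, since COS-7 cells can overexpress enough to accumulate misfolded, ubiquitinated receptor. After that, try extracting in 1% dodecyl maltoside and adding 4 to 6 M urea to the unheated sample buffer.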